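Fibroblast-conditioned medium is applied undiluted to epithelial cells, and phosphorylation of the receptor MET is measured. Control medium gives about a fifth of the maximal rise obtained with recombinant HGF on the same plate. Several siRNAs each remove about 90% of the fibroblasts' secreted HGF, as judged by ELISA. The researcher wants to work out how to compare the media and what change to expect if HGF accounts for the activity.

Most people would first compare the media at full strength, and a simple model shows that this is right here.

Let x be ligand concentration divided by its EC50. The response above baseline, as a fraction of maximum, is R = x/(1 + x), which rearranges to x = R/(1 − R). A knockdown leaving one tenth of the ligand gives R = 0.1x/(1 + 0.1x).

Trouble arises when x is very large. For an illustrative x of 100, the response moves only from 0.99 to 0.91, and both media would need equal dilution below the plateau to reveal the loss.

Here, however, control medium gives R = 0.2, so x = 0.25. Knockdown leaves x = 0.025 and predicts R of about 0.024. Nearly nine tenths of the induced signal should therefore disappear if HGF supplies all the activity. Dilution would only push a modest signal towards baseline.

Proceed with undiluted media in independent replicates, subtract the unstimulated signal, and compare each siRNA with control. The model is approximate, so confirm the attribution by restoring HGF to its control concentration.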